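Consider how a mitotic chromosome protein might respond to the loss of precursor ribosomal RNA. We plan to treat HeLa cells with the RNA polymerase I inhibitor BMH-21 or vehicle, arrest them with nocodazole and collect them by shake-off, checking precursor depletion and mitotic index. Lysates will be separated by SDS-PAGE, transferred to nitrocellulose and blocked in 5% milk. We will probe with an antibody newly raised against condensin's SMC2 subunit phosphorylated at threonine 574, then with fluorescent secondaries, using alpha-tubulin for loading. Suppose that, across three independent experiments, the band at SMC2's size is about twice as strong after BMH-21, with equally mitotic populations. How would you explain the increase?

Precursor depletion, mitotic index and tubulin establish that the drug worked and that comparable samples were loaded. None shows what the new antibody recognises, so a wrong conclusion would most plausibly begin there.

The antibody might bind unphosphorylated SMC2. For that alone to double the band, however, total SMC2 would have to roughly double relative to tubulin. This is unlikely for a stable condensin subunit in equally mitotic cells whose ribosome production has been inhibited. A constant contribution from unphosphorylated protein would instead shrink the apparent change.

Recognition of another phosphorylated site is harder to exclude, because mitotic cells are rich in phosphoproteins. That site would have to resemble the immunising sequence, lie on SMC2 or a protein of similar size, supply much of the signal and rise with BMH-21. This is possible, but it requires more coincidences than recognition of the intended site. Loss of signal with a tagged T574A mutant would confirm the assignment, whereas phosphatase treatment would establish only phosphate dependence.

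The likeliest explanation is therefore increased phosphorylation of SMC2 at threonine 574 after polymerase I inhibition. Precursor rRNA coats mitotic chromosomes and could normally shield SMC2 from a kinase, restrain that kinase or favour a phosphatase. Its loss would shift the balance towards phosphorylation, although the blot cannot distinguish these mechanisms or prove that the RNA acts directly. Probing total SMC2 in the second fluorescence channel would allow the increase to be expressed per SMC2 molecule.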